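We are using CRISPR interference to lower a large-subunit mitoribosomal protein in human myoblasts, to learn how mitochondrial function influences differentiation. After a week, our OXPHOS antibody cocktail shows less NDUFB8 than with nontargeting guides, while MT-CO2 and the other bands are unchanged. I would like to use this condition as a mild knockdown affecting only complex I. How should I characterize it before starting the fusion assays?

Measure complex IV activity first, alongside the other respiratory chain enzymes. An unchanged MT-CO2 band establishes neither "mild" nor "only complex I." In fibroblasts with faulty mitoribosomes, this mitochondrially translated protein can look normal although complex IV is deficient. That evidence is limited, and your assays must show whether myoblasts behave similarly.

From the same harvest, blot nuclear-encoded COX4, which may reveal a loss that MT-CO2 misses. Distinguish it from nearby NDUFB8 with a different antibody host and fluorescence channel, and never normalize to it.

Establish a reference range from independent nontargeting cultures. Activity below that range means complex IV deficiency, and a reproducible fall of either marker below the control range means reduced abundance. You need normal activity and several normal subunits to call it unaffected. Proteomics grouped by complex would also help detect subtle complex III loss.

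Finally, give both knockdown and control cells wild-type cDNA or empty vector, and compare knockdown/control ratios within each vector, including uncoupled respiration. On-target deficits should improve only with the cDNA.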